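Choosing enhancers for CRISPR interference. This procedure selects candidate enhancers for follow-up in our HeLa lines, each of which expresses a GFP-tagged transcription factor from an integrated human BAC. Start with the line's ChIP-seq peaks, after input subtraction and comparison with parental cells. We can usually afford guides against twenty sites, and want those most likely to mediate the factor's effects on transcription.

1. Locate the BAC's entire source interval. Its extra copies map there and probably inflate background, so false peaks can survive both controls and crowd your shortlist.
2. Drop every peak inside before ranking. Reproducibility is no defense, because all replicates carry the BAC.
3. Build the motif from outside peaks, keeping the test independent.
4. Readmit a site only with separate evidence, such as a strong summit motif that is rare across the interval.
5. Record the exclusions and check that they are motif-poor, since this lightly tested filter can lose real sites. Then pick twenty.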